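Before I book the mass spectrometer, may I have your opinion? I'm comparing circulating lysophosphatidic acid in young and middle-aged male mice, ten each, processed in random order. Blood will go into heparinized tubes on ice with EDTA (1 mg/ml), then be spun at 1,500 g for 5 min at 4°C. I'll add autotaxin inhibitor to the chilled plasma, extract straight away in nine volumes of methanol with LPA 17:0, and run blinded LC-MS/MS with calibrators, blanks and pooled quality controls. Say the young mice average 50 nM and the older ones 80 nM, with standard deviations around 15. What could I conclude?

If this result proved wrong despite clean controls, I would look between the bleed and the methanol, since the internal standard and pooled controls cannot reveal LPA made before extraction.

Your spin will leave some platelets, and older mice might have more, or more reactive ones. However, they would have to supply an extra 30 nM in that group alone. Platelets hold little ready-made LPA and contribute mainly by generating precursors, on activation, for autotaxin to convert. EDTA restrains both steps, and prompt extraction leaves little time, so a bias that large is unlikely.

Autotaxin could also act on plasma LPC before the inhibitor goes in. That matters in warm samples, but yours spend those minutes ice-cold with roughly 3 mM EDTA. Values in the tens of nanomolar would also fit well-preserved plasma, whereas substantial production after collection tends to give hundreds or more.

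I would book the instrument. You could conclude that plasma LPA, for the species measured, is about 60% higher in the middle-aged males, a difference of 30 nM with a 95% confidence interval of roughly 16 to 44 nM. Whether that reflects greater production or slower clearance would be a separate question.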